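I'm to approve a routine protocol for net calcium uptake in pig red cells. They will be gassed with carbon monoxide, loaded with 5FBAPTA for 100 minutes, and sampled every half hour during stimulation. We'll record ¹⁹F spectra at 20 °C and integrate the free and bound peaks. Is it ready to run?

Paramagnetic hemoglobin is the familiar objection, but carbon monoxide takes care of that.

What bothers me is that we have decided beforehand which forms to count, so anything converted into another will seem absent. Gene-trap primers fail like that when unexpected splicing removes their target from a transcript that is still there.

Our two integration windows could likewise miss captured calcium and understate the flux. In human red cells at 20 °C, about a third of it is invisible, apparently in a protein–chelator–calcium complex. For pig cells I can only suspect the same.

I want a pilot first. I'll wash ionophore-treated and untreated cells in calcium-free saline, freeze and thaw them, and record at 20 and 37 °C. If warming uncovers a broad peak near 7.3 ppm that grows with calcium entry, we'll switch to lysates at 37 °C and count that peak as calcium-bound.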